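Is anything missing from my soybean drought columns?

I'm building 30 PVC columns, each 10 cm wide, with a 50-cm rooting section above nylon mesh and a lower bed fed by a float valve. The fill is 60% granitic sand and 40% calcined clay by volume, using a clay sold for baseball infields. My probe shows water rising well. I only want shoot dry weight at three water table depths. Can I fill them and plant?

Put polyethylene tubing inside every rooting pipe first, including any border pipes. Leave the bottom open so the mix touches the mesh. It looks like something only root harvesters need, but without it soybean can end up stunted with shallow roots, which spoils even your wettest treatment as a baseline. Nobody has established why, and the evidence is limited to one system. If you want to drop the tubing, first compare shoot weight and root depth in several pipes with and without it.

Next, take some plants all the way to maturity in that infield clay mix. Your probe only shows that water moves. Certain products wick well while leaving plants with dead leaf spots or killing them early, so switch products if you see that.

Then set the water table 2 cm below the mesh, soak from above, and drain until readings settle, which takes about four days. Sow, and lower the water table only after establishment. Expect a 30-cm drop to cost roughly half the shoot mass. At harvest, check rooting depth in a few controls.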